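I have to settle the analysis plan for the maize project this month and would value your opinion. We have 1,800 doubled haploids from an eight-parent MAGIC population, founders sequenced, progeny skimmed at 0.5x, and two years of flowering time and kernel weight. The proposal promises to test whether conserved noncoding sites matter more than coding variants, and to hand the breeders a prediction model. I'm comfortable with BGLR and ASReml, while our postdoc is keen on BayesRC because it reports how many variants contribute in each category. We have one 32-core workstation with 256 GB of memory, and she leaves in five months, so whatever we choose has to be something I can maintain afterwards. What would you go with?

I'd use ASReml for the annotation test and GBLUP in BGLR for the breeders' model. Both will run comfortably on your workstation, and you can maintain them. BayesRC's counts are a weak reason to choose it here: with eight founders and long haplotypes, many neighbouring variants have identical genotypes, so the number assigned to each category depends heavily on the prior. A large background class can also collect small effects that belong to the annotated ones.

Start by inferring founder haplotypes from the skim reads, using something like STITCH or the Practical Haplotype Graph, and project the founder variants onto the lines. Coverage of 0.5x is ample for that. Then calculate BLUEs across years and fit three relationship matrices: coding, conserved noncoding and everything else. Decide now that "matter more" means variance per variant, and test it by likelihood ratio against a model in which the two focal classes share one per-variant variance. Report total shares with intervals too.

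Those matrices will be highly correlated, so spend the first week after imputation simulating twofold and fivefold enrichment on your real genotypes. If you can't recover it, the honest deliverable is a bound on the difference. Also compare against about 100 control sets matched for allele frequency, gene proximity and recombination rate, and repeat the flowering analysis with major QTL as fixed effects. A single locus such as Vgt1, itself a conserved noncoding element, could drive the result if it segregates.

For prediction, 20,000 to 50,000 well-spaced markers should be plenty. Compare GBLUP with BayesB and the three-kernel model on identical folds, starting at 30,000 iterations with 5,000 burn-in, and check prediction of held-out lines in the other year. Keep GBLUP unless something consistently beats it, which is likeliest for flowering time.

Your postdoc can get much of what she wants by fitting each category as its own BayesC term in BGLR, giving each an inclusion probability. BayesRC itself could be a two-week sensitivity analysis. How much leaks between classes is hard to predict, so before reporting counts she should fit simulated traits with every causal variant in the two focal classes and see how many effects land outside. Have her finish the pipeline by month three, then rerun it yourself from the raw files while she's still there.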